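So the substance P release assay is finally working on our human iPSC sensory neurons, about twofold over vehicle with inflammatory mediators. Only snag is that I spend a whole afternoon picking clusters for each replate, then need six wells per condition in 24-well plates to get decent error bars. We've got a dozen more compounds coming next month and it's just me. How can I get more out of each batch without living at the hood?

I'd move to 96-well plates and try replating the whole culture without picking. In trigeminal placode cultures, the surrounding flat cells seem to keep neurons peptidergic, so removing them can cost you evoked CGRP release. That isn't established for substance P or neural crest protocols, so pilot it.

Around day 15 for placodes, dissociate everything gently with Accutase and seed 200,000 cells/cm² (about 64,000 per well) on Matrigel with 2 µM forskolin. Forskolin stimulates release, so match it across conditions. Each well needs a sixth of the cells, and collecting in 50 to 60 µL should keep the peptide concentration similar. Check that this covers your assay's sample volume, and fill the outer wells with PBS.

If flat cells overgrow, try nearby densities first. You can also catch briefly loosened clusters on a 37 µm reversible strainer, or give 1 µM AraC for 24 to 48 hours after attachment, but both deplete flat cells, so recheck release.

To cut replicates, collect a baseline and then a stimulated sample from each well over equal intervals, and compare the ratios. If baseline is near the detection limit, lyse afterwards and express release as a percentage of total content. Either may get you down to three or four wells. Adding 0.1% BSA and 10 µM thiorphan helps limit peptide loss.

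Split your next batch between picked and whole cultures in 96-well plates, testing vehicle, mediators and 50 mM KCl at maturity (day 55 onward for placodes). Keep picking until that reads out. If the twofold window shrinks in both, try 48-well plates. If only the whole cultures suffer, keep picking for the smaller format. Then screen at one concentration, freeze the supernatants to assay together, and save dose responses for hits.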